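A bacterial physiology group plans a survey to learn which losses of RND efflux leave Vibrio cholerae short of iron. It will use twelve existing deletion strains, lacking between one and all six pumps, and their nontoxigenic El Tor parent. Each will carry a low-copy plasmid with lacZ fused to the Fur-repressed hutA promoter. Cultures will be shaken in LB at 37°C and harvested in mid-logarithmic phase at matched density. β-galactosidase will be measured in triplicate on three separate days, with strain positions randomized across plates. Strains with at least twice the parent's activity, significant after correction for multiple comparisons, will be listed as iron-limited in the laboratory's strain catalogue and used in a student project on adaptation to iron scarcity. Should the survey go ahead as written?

The survey should measure reporter activity reliably, so the issue is whether a twofold rise justifies the label "iron-limited".

Growth phase, plate position and chance are covered by matched harvests, randomization, separate days and statistical correction. Native β-galactosidase could contribute background, but a shared background would mainly shrink the ratios. LB contains enough iron to keep Fur largely repressing, which may hide mild defects but suits a search for strains that run short where the parent does not.

Specificity is harder to dismiss. Losing RND pumps can cause metabolites to accumulate and activate envelope stress responses such as Cpx, which can influence iron-uptake genes. Expression from hutA might therefore rise through stress signalling or impaired Fur function while iron remains adequate. Altered plasmid copy number could also raise the signal. These are risks rather than established faults in your strains, but they would track genotype and reproduce on all three days, so the statistics would not catch them.

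Real shortage is plausible too, for example if a retained siderophore sequesters iron inside the cell. The planned readout cannot separate these explanations, and nothing downstream would correct a mistake, because the result goes straight into a catalogue and a project that assumes it is true.

I would run the survey, but require two checks before listing any hit. First, retest it alongside the parent with added ferrous iron, looking for its excess activity to collapse. Rescue would support shortage, although extra iron could also mask another input to the promoter. Second, confirm that an independent measure, such as the chelatable iron pool by electron paramagnetic resonance, is lower than in the parent. Record strains that fail either check only as having elevated hutA reporter activity.

I expect some strains lacking several pumps to cross your threshold. I am unsure how many will prove short of iron, but confident that the reporter alone cannot establish it.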